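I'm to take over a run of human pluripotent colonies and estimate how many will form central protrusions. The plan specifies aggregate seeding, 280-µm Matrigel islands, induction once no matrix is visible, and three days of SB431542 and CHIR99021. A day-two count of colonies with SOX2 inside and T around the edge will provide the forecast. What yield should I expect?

Oversized islands giving doughnuts would be most people's first concern, but 280 µm is within the range for central protrusions. What bothers me is counting a halfway state as a finished product. Anything that reaches that state and goes no further inflates the estimate. Cohesin assays suffer from this when DNA held in an incomplete loading intermediate survives the washes and is scored as fully loaded.

My halfway state is the fate pattern, and protrusion probably needs the right tension on top of it. I could promise far more colonies than I deliver.

In fact, with no matrix showing at induction, I should expect mostly domes, and most should still stain correctly. I'll move induction forward to when the islands are at least about half covered but not closed over, reseeding with fewer cells if I miss that window. Then I'll give 10 µM SB431542 and 3 µM CHIR99021 with daily changes, and take my yield from day-three confocal profiles, counting only localised protrusions.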